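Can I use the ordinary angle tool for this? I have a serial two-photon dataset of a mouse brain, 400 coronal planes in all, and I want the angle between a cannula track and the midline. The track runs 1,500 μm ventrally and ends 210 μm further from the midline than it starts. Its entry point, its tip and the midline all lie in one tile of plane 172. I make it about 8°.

**Best answer:** Hastily dismissing those 210 μm as stack drift would throw away a real angle. Drift creates false tilt when a structure is followed across many cuts, because small offsets between planes add up. That calls for an independent reference, such as embedded beads. Your track and midline share a single tile in one plane, so any offset moves them together and leaves their angle unchanged. Use the angle tool with calibrated pixels, and report arctan(210/1500), about 8°, as the angle in that coronal plane.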